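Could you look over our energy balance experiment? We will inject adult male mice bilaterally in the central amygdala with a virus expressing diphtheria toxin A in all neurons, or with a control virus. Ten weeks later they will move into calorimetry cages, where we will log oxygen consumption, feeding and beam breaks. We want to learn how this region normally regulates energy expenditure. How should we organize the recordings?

Organize them so that you can recognize seizures. This nucleus is almost entirely GABAergic, and ablating those cells with your toxin produces epilepsy in virtually all males by two months, with more than a third dying by four. Indiscriminate ablation also produces seizures, although onset might be earlier or later. Your calorimeter would fold seizures and recovery into ordinary metabolic averages.

At ten weeks, film both groups as they enter unfamiliar cages, which is when attacks particularly occur. Have someone unaware of treatment assign modified Racine scores, watching for facial movements, nodding, forelimb clonus, rearing and falling. Investigate every unexplained death. A quiet session can still miss infrequent events.

Should you see such signs or puzzling stillness, I would start with synchronized video and EEG in a subset of each group, running from transfer through calorimetry. Use frontal and parietal screws, a cerebellar reference and 1 kHz sampling. Analyze with and without seizures and recovery, remembering that residual differences may reflect chronic epilepsy. If seizures appear, present the metabolic changes as following an ablation that also causes epilepsy.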